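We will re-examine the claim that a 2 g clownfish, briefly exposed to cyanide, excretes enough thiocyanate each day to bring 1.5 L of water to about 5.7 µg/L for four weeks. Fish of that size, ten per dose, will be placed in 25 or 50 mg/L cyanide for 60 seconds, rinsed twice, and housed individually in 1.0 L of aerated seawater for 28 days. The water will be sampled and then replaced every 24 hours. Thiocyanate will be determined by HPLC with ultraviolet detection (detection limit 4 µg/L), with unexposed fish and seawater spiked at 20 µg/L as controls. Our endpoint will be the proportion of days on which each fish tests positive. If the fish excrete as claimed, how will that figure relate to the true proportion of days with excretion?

Thiocyanate is a stable, non-volatile ion, so it accumulates in the holding water between changes. Each sample therefore represents one day's output divided by the water volume, and it scores positive when that concentration exceeds the detection limit.

The claimed output is 5.7 µg/L multiplied by 1.5 L, or about 8.6 µg per day. In the proposed 1.0 L, this gives about 8.6 µg/L, a little over twice the 4 µg/L limit. The endpoint would undercount excretion on days when a fish released less than 4 µg, but that requires output to fall below half the claimed rate. Ordinary analytical scatter should seldom close that gap. The fish are the same size as those in the claim, and sampling just before replacement captures the full day's accumulation.

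If the fish excrete as claimed, the proportion of positive days should closely match the true proportion, with both at or near 100% over the 28 days. Consistently negative samples, with the spiked controls recovered, would be good evidence against the claimed rate.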